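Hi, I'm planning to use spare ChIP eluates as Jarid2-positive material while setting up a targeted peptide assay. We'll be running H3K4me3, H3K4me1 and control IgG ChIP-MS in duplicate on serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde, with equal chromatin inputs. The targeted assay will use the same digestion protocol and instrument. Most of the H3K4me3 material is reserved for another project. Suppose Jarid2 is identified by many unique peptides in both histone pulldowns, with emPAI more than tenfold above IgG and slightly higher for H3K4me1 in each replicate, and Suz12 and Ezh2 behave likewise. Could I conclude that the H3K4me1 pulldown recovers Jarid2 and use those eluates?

We need these eluates to contain Jarid2 that yields measurable peptides. To get there from the proposed result, we assume that the identification is right, that the signal came from the H3K4me1 sample itself, and that the spare material will behave similarly in the targeted assay. Many unique peptides in both replicates settle the identification.

The origin of the signal is where we could most plausibly be fooled. Jarid2 and PRC2 occupy bivalent, H3K4me3-marked promoters in these cells. If their peptides lingered on the column after an H3K4me3 run, they could appear in the next injection, with Suz12 and Ezh2 alongside, even if the H3K4me1 tube held none. But carryover should give a small fraction of the preceding signal, and we have slightly higher emPAI for H3K4me1 in each replicate. Although emPAI is too coarse to make much of that small difference, it is hard to reconcile with trace carryover. The tenfold excess over IgG at equal input also argues against ordinary bead background.

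We might next ask whether the antibody cross-reacts with H3K4me3, or whether double crosslinking captures PRC2 from nucleosomes near H3K4me1-marked promoter flanks. Either would matter if we were claiming that Jarid2 binds or prefers H3K4me1. In both cases, though, the pulldown still puts Jarid2 in the tube, which is all we need from positive material.

Lastly, DSG and formaldehyde modify lysines and can reduce the yield of particular peptides. Our identifications would already have come from that crosslinked material, using the same digestion and instrument, so we would know which peptides survive. Targeted acquisition should generally detect them at least as well.

Given those results, we can conclude that the H3K4me1 pulldown recovers Jarid2, and there is little risk in using its eluates to set up the assay.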